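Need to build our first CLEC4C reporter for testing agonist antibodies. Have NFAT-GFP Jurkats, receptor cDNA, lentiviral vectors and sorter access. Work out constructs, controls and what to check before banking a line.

Co-express CLEC4C with FcRγ (FCER1G), the signalling adaptor that Jurkats lack.

1. Use separate vectors with non-GFP markers and a moderate promoter for FcRγ. Transduce at an MOI around 0.3.
2. Keep parental, CLEC4C-only and FcRγ-only controls.
3. Sort GFP-negative cells with moderate surface CLEC4C into a pool and single clones. Rest them for at least a week, since staining antibodies can activate.
4. Stimulate for 16 to 24 hours on plates coated with anti-CLEC4C (AC144, 5 to 10 µg/mL). Include untreated, isotype and PMA/ionomycin wells. Titrate candidates both soluble and crosslinked, since coating can make simple binders look agonistic.
5. Bank two or three clones with background under about 5%, reproducible dose responses, stable expression over a month and a negative mycoplasma test.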